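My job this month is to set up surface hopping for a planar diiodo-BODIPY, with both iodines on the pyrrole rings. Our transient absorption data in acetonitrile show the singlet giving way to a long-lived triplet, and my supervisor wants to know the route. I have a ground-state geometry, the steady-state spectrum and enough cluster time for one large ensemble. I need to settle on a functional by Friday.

Picking the best spectral match would probably give me B3LYP, but would test only ππ* states, which hardly couple to each other. Strong spin–orbit coupling needs a change between perpendicular p orbitals on one iodine. That points to lone-pair nπ* states, perhaps 2 eV above S1. They involve charge transfer, and B3LYP can drop them by more than 1 eV. Halving their gap roughly quadruples the mixing.

So I'll start with ten singlets and ten triplets in ADC(2), adding more until both iodines' nπ* states and the lowest C–I σ* states show up. Then come B3LYP, BHLYP and M06-2X, with an identical triple-zeta basis and pseudopotential, and my production Tamm–Dancoff setting. After matching orbitals, I'll eliminate anything that badly undershoots the iodine states and rank the survivors on energies and ordering. An S1 about 0.4 eV high is an acceptable price.

The ensemble must include the strongly coupled upper states. Before launching, I'll check the relaxation path and out-of-plane bends. How much the functional changes crossing times remains untested, and finding out would take a second ensemble.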